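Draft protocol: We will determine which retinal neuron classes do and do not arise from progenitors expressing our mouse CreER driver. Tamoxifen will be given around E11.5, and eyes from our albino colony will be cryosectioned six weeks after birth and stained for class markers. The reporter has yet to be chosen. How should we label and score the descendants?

Pigment won't obscure the signal, as the mice are albino. The words "do not" are more demanding, because they make unlabeled cells count as evidence. A heritable tag can fail when it is set or when it is displayed, and either failure mimics unrelated ancestry. A retinal class born before your pulse, or one expressing your reporter weakly, could be wrongly excluded.

Even ROSA26R lacZ, which can label most adult forebrain neurons, gives blanks that don't prove absence. It apparently misses some Fgf8- and Fgf17-lineage neurons, for unknown reasons. Results are mixed across labs, and retina needs its own test.

1. Confirm efficient Cre activity before each class is born, comparing pulses on successive days.
2. Cross separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, keeping the albino background. Only the first shows progenitors.
3. Compare at one age, with matched tamoxifen and retinal position. Label unique to Tau suggests a ROSA26R false negative.
4. Score unlabeled classes as "not detected", naming the driver, timing and reporters.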